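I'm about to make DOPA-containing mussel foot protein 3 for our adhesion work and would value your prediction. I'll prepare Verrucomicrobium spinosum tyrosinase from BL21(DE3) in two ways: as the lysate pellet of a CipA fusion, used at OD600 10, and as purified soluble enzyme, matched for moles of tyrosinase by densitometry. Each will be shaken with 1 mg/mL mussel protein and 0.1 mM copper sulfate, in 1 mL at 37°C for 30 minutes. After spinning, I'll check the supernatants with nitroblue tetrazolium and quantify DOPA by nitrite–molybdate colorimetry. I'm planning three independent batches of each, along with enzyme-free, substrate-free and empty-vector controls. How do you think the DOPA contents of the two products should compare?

CipA assembles into protein inclusions that carry its fusion partner along, generally still folded, so insolubility here doesn't imply denatured enzyme. The tyrosinase then needs copper, oxygen and contact with tyrosine side chains. You supply the first two equally, and foot protein 3 is small and flexible, with exposed tyrosines.

I do wonder whether packing will hide some active sites, since densitometry counts buried enzyme too. Would that show after 30 minutes? Roughly, 1 mg/mL of your substrate contains 1 to 2 mM tyrosine, and a well-expressed pellet at OD600 10 might supply 5 to 10 µM enzyme. That is only a few hundred turnovers per enzyme for complete conversion, whereas even a few per second would allow thousands. The particles could be several times slower and still reach much the same endpoint. With that much enzyme, oxygen delivery and the less reactive tyrosines are likely to limit both reactions.

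So I'd expect both products to contain substantial and broadly similar amounts of DOPA, with the CipA product perhaps a little lower. Both should turn purple with nitroblue tetrazolium and give clear nitrite–molybdate signals, while your controls stay near background. I wouldn't expect complete conversion in either, because tyrosinase also oxidises some DOPA onward to quinone. Compare them as DOPA per amount of recovered mussel protein. The practical gain from CipA should be that the enzyme comes out in the spin.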